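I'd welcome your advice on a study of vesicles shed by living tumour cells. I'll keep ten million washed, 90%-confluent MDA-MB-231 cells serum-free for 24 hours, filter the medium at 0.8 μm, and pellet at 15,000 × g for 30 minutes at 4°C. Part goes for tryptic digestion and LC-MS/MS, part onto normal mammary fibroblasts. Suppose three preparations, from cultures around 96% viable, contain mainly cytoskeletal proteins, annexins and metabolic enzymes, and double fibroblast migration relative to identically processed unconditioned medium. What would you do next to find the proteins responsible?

My first thought is to compare what the living and dying cells could contribute. Ten million cells contain roughly 2 to 3 mg of protein, so the dead 4% represent about 100 μg. Most of that should remain in corpses and apoptotic bodies of 1 to 5 μm, which the filter largely retains, or escape as soluble protein, which will not pellet. If around 1% reached the pellet, that would be 1 μg, against a rough 5 to 20 μg if living cells shed a few tenths of a percent to nearly 1% of their protein.

For debris to dominate, something like a tenth of all dead-cell protein would have to pass the filter and sediment. I think that unlikely with gentle filtration, although mass spectrometry will detect some. Cytoskeletal proteins, annexins and metabolic enzymes are expected in microvesicles, though they do not establish origin by themselves.

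I also wonder whether soluble factors carry over. Leaving 50 μl from 20 ml and resuspending to 1 ml would expose fibroblasts to only about 5% of their original concentration, and a wash would make that negligible. Proteins attached to the vesicles are more plausible contributors, and they belong among the candidates.

I would therefore proceed on the reading that shed vesicles promote migration. I would first run a dose response, because a saturated twofold effect could hide the loss of an active protein. Next I would separate the pellet on an iodixanol gradient and shortlist proteins that track activity across fractions, since abundance alone is a poor guide. Mild protease treatment of intact vesicles, followed by washing, would show whether exposed proteins are needed. Finally, I would block surface candidates or deplete candidates in the producer cells, compare equal particle numbers at a subsaturating dose, and confirm by rescue, checking that depletion has not increased cell death.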